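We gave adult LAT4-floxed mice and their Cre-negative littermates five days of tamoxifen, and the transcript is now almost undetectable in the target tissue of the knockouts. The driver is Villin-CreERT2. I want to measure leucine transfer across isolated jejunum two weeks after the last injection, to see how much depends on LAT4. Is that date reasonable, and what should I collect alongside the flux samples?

Waiting only for recombination and washout is standard, and it fails when long-lived cells, such as those of kidney tubules, retain old transporter for weeks. Your deletion is in jejunal epithelium, however. Its absorptive cells are replaced within days from crypts that this driver also targets, so the cells that held the original LAT4 will have been shed. Keep your two-week date. Compare leucine flux with that of the tamoxifen-treated littermates, and save adjacent mucosa for a routine confirmatory immunoblot. You have no reason to add a booster or wait five weeks.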